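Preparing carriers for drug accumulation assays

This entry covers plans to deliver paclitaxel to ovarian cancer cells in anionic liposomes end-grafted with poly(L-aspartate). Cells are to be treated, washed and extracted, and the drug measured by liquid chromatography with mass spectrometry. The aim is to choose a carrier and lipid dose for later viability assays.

1. Make fluorescent bare, grafted and layered carriers, because attachment can reverse a polymer's effect. In an ovarian cancer line, the related poly(L-glutamate) lowers association roughly tenfold when densely grafted, but raises it roughly tenfold over poly(L-arginine).
2. Test each on your cells at 1 µg/mL lipid for 4 hours, since poly(L-aspartate) may differ. Grafted hyaluronan actually increases uptake in CD44-rich liver cancer cells.
3. Wash, read, and correct for background and brightness so that signals are comparable.
4. Advance coatings that at least match bare, without extra lipid. Otherwise, use bare carriers.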